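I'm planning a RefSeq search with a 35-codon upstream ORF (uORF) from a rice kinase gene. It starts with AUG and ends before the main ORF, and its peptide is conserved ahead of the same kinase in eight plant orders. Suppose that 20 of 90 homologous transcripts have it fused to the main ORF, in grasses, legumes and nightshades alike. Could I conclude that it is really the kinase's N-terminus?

Chance matches are the usual concern with so short a query, but finding it beside the same gene in eight orders answers that.

I'd question instead the step that disqualifies a candidate for lacking a typical trait before its function is tested. Whenever some real cases lack that trait, they all get the wrong label. Fly geneticists who recognise mutants only by an altered PCR band can dismiss a line that makes no detectable protein, possibly because of a small lesion farther away.

Your required trait is consistent separation from the main ORF. Genes with regulatory uORFs can also make fused splice variants, so you might write off a regulator.

Established regulators can be fused in roughly a quarter of transcripts, even across distant plants. Your fraction, 0.22, is under the 0.3 cutoff that retains the known plant families, so call it unresolved. Compare the native leader in a reporter against one with the conserved region frameshifted, restoring the frame before the stop. Higher translation from the mutant would support regulation, while no difference would leave the question open.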